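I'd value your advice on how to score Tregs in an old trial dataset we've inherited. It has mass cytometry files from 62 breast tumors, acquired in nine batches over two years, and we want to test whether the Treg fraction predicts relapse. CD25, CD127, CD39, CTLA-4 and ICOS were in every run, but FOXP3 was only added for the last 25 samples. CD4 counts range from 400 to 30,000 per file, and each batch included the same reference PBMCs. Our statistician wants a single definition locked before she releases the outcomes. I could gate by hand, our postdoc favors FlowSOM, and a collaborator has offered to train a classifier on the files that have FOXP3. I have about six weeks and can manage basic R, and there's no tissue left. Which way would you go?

I'd lock a manual gate using the markers shared by all 62 files, and use the 25 with FOXP3 to check it. That is transparent and achievable in six weeks. FlowSOM clusters can follow batch and be dominated by large files, while a classifier trained only on late batches may transfer poorly to early ones.

- In weeks one and two, bead-normalize if possible, arcsinh-transform with cofactor 5, and gate live CD4 T cell singlets. Use the reference PBMCs to align batches, with CytoNorm or simple per-channel scaling. Inspect the tumors afterward, because resting blood anchors CTLA-4 and ICOS poorly.
- In weeks three and four, start with CD25 high, CD127 low cells as a fraction of CD4s. Activated conventional cells can enter this gate, so test whether requiring CD39 or CTLA-4 improves agreement with FOXP3. I'd favor CTLA-4 if it was stained intracellularly, since CD39 varies with genotype. Develop on about 15 files and test on the rest, holding out whole batches.
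- Score CD25+ CD127+ cells separately, because in breast tumors they can be Treg-like and the CD127 cutoff would miss them. Compare their FOXP3, CTLA-4 and CD39 with the Tregs and CD25 negative cells in your development files. Their function is uncertain, so if they resemble Tregs, prespecify a sensitivity analysis that includes them.
- Set acceptance criteria beforehand, such as 80% precision and recall and a concordance of at least 0.8 between per-tumor fractions. FOXP3 is an imperfect reference because activation also induces it. If recall is poor, check whether the missed cells are CD127+ and try dropping that cutoff before testing on the held-out files.
- In week five, apply the same definition to all 62, including those with FOXP3, and check for batch trends. That leaves a week to freeze the script and analysis plan.

I'd keep the small files. With 400 CD4s, a 15% fraction has a 95% interval of about 3.5 points either way, which is tolerable. Prespecify a sensitivity analysis excluding files below 1,000.

Ask your statistician to model the fraction continuously, on the logit scale, with few covariates, since relapse numbers will limit power. She should also check whether batch tracks enrollment date and follow-up.

If the gate fails validation, switch before unblinding to a simple classifier on the shared markers, provided it does better on held-out batches. FlowSOM would make a useful secondary analysis either way.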